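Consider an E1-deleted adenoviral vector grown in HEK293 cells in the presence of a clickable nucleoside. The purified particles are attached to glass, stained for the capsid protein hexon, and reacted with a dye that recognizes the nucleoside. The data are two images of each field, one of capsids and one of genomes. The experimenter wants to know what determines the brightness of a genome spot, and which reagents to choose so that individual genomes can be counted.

Signal above background is roughly S = N × p × b, where N counts incorporated analogs, p is the fraction reacted, and b is dye brightness.

For the customary ethynyl-deoxycytidine, viral DNA in HEK293 or HER911 cells barely labels despite replicating. Packaged genomes should therefore have N near zero. Because p cannot exceed one, better click chemistry cannot rescue S.

Raise N by supplying 50 µM 5-vinyl-2′-deoxyuridine from 4 hours after infection until harvest. Ordinary tetrazines then leave p too small, so stain fixed particles with intercalating acridine orange–6-methyl-tetrazine, at 50 µM for 4 hours at 37°C.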